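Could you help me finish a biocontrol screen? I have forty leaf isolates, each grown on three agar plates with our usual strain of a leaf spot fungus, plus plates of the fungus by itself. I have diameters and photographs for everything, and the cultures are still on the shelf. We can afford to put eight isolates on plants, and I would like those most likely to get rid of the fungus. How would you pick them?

You want the fungus eliminated, yet your data describe only how far it spread. An isolate can halt it without harming it, or let it expand and then kill it. Here is my plan.

1. Subculture the pathogen from all your plates now, however weak the inhibition, controls included. Use one borer size and one sampling position, and stay clear of the antagonist.

2. When the controls are well established on the new agar, measure growth beyond each plug and calculate 100 × treated/control. Read zero as probable death. Treat disagreeing replicates or antagonist outgrowth as unresolved.

3. Repeat the pairings and subcultures in triplicate with at least one more pathogen strain, since it may survive what kills yours. For both strains, add a known non-antagonist to learn how much inhibition any neighbor causes.

4. Give priority to isolates that leave one strain with little or no regrowth and restrain the other more than the non-antagonist does. Make up the eight from other killers and top reversible inhibitors, checking identity and safety.

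Whether killers protect plants better remains unsettled, so compare both kinds in your trial.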